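When imaging fat in live C. elegans fed C1-BODIPY-C12, you might expect the brightest structures to be gut granules (lysosome-related organelles) and exclude them. In newly formed daf-2 dauers fed the dye from L1 at 25°C, they are predominantly lipid droplets. Excluding bright objects discards real droplets.

At dauer day 0, the pattern looks similar in daf-2 and in daf-2; glo-4, which lacks gut granules. Most of the droplet protein CGI-58::GFP associates closely with structures labelled by the red dye, and labelled structures appear in the floating, triglyceride-rich fraction of a lysate. During dauer entry, 32 hours after the shift to 25°C, fixed BODIPY and Oil Red O staining match the live result in daf-2 larvae with or without AMPK and cgi-58 mutations, including the enlarged droplets of cgi-58 mutants.

The usual expectation comes from late wild-type larvae, where the dye reportedly labels gut granules brightly and droplets weakly, although that is less certain. Developmental stage may explain the difference, but this isn't established, and genotype or protocol could be responsible instead. Don't assume that stage alone predicts what the dye labels.

Supply the dye during development, because dauers do not feed. Growing synchronized daf-2 L1 larvae on dye-containing plates at 25°C works, with dauer day 0 falling 48 hours later. Match time points between groups, because droplet size peaks at about 32 hours and then declines. Fixed BODIPY or Oil Red O staining works for confirming size differences between genotypes.

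The droplet assignment holds for daf-2 animals at 32 hours and at dauer day 0. It isn't established for older dauers, wild-type dauers induced by starvation or pheromone, reproductively developing larvae, adults or other vital dyes such as Nile Red. In L4 larvae and adults, it remains sensible to suspect that the brightest puncta are gut granules.

For a new stage, background or protocol, image the strain beside a glo-4 version with the same stage, dye and settings. A pattern that persists in the mutant means that gut granules contribute little. A quicker but less direct check is to compare the size and distribution of live-labelled structures with those in siblings fixed for Oil Red O.

In day 0 daf-2 dauers fed C1-BODIPY-C12 from L1 at 25°C, keep the bright structures in your analysis and score them as lipid droplets.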